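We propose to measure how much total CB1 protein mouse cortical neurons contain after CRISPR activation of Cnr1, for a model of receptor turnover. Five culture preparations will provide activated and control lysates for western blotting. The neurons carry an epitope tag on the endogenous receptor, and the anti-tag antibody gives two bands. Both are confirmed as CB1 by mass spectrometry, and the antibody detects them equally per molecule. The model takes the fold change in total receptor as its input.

A hasty report of whichever band rose most would overstate the increase in total receptor. If a band holding a quarter of the protein tripled while the other stayed constant, the true total would rise only 1.5-fold.

Singling out a band helps when the aim is to detect activation with the Immunogenes antibody, whose faint 45 kDa band responds while its dominant 33 kDa band shows no clear change. That result varies among labs and needs checking in one's own samples. Here, however, we want the total, and both bands are confirmed CB1 and equally detected. Their sum is the correct measure however the increase is divided between them.

We will use twofold dilutions to select a load at which both bands and β-actin are linear. In each lane, we will subtract background, add the two receptor signals, and divide by β-actin. We will then divide by the mean of the corresponding control values. The individual bands will be listed by mass alongside the total, and the summed fold change, averaged across the five preparations, will go into the model.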